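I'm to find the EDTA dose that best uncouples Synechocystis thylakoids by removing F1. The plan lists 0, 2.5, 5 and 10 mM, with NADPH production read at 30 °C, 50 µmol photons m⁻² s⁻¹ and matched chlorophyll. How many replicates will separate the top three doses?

What I'm varying is the severity of an extraction, and harsher handling tends to dislodge whatever else is loosely attached. A small RNA can slip off ribosomes during lysis and centrifugation and look unbound, while the ribosomes look perfect.

My membranes carry surface antennae, the phycobilisomes, which EDTA is known to remove too. Matching chlorophyll won't compensate, since they contain none. In light this dim, their loss offsets better uncoupling, so all three doses will gain about 35%. More replicates would only sharpen a false plateau.

I'll restore the antennae first, in controls too, giving each 5 µg of chlorophyll purified phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin, and pelleting after 20 minutes in darkness. The 10 mM sample should then run about twice as fast as the control. I'll set replicate numbers from the scatter among reconstituted samples.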